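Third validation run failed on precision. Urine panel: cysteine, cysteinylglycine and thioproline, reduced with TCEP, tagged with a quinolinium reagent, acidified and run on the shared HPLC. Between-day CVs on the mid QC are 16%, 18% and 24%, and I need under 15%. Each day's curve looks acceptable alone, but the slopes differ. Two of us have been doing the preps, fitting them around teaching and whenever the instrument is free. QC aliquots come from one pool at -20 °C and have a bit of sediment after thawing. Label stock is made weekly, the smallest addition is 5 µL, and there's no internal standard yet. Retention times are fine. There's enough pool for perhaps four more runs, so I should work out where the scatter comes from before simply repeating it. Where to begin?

Begin with timing, since preps fitted around teaching probably get different labelling times and waits before injection. Thioproline, your worst analyte, could be especially sensitive because its ring must open to react. Acid may open it slowly and let leftover label keep reacting for hours, so early injections would read low. That depends on the thiazolidine, so it needs checking, and it wouldn't explain the scatter in your two free thiols.

Before using more pool, plot existing slopes and raw QC areas against waiting time, label age and analyst. Steady QC areas with moving slopes implicate the calibrators, so remake those. A decline through the week calls for daily label stock. Poor replicates within a day suggest pipetting or sediment.

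Then experiment on fresh spiked urine. Keep one acidified preparation at room temperature and reinject it at 0, 1, 2, 4, 6 and 24 hours, and separately compare your usual labelling time with double that. Fix both intervals, and the temperature, where the responses plateau, for calibrators and QCs alike. Check that the pH after TCEP is about 7.5. Next, each prepare five replicates side by side to expose any analyst difference.

Sediment can carry cystine, so compare mixed and spun portions of one QC aliquot, then standardize thawing and mixing. If QCs fall with storage time, make a new pool at -80 °C.

In any case, dilute reagents so that additions are at least 20 µL, and add an internal standard such as 3-mercaptopropionic acid before reduction. It will correct volume errors, though not slow thioproline conversion. Once practice CVs approach 5%, spend three runs on validation and keep one spare.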